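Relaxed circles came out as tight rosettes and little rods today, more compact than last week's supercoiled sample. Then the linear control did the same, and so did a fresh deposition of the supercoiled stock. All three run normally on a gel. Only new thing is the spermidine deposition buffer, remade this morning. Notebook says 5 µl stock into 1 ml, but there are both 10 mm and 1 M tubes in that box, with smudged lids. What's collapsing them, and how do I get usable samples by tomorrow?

Too much spermidine is by far the best bet, and you probably picked up the 1 M tube. Your dilution gives about 50 µM from the 10 mM stock but 5 mM from the 1 M stock, easily enough to condense DNA into rosettes and rods in low salt. That explains why every topology collapses while the stocks run normally.

Set aside both smudged tubes and today's buffer. Make a clearly labelled 10 mM stock from a known source, or borrow one, and add 5 µl to 1 ml of fresh buffer. Use new dilutions of your original DNA stocks on freshly cleaved mica. Test the linear control today in old and new buffers. If it opens out only in the new one, deposit the rest.

If those two tubes are all you have, dilute each 1:200 and test both with linear DNA. The one giving open strands is the 10 mM stock. Should a known 50 µM buffer still compact it, check that no salt was left out and try 10 to 20 µM.

As insurance for tomorrow, also deposit a set in 10 mM HEPES, pH 7.5, with 5 to 10 mM MgCl2 and no spermidine, then rinse, dry and store it in a desiccator. Include the supercoiled sample, because crossing counts on magnesium won't compare directly with last week's.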